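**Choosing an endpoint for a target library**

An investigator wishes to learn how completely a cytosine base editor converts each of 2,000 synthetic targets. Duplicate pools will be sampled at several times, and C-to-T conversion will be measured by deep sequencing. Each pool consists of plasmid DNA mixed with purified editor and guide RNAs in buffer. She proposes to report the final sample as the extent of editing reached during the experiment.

These targets sit in buffer, where nothing replicates. Late sampling is a problem in pooled screens of human leukemia cells constitutively expressing a cytosine editor, where average editing and replicate agreement fall from about three weeks after infection. There, the edited fraction depends on which cells multiply. A cell-free reaction has no cells for the editor to harm and no weakly expressing subclones to expand, so converted molecules simply accumulate until the reaction levels off. The investigator should use her final sample as proposed and report converted reads divided by total reads for each target.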